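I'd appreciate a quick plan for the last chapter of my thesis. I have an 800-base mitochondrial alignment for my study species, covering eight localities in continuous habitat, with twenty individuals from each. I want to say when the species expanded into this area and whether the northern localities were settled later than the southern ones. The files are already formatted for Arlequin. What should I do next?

Plot pairwise differences for each locality against the fitted spatial expansion curve, then plot all localities pooled. Look for two nonzero peaks that repeat locally. The model can pass its test while fitting only the taller, so a north–south contrast in τ might merely reflect which peak happens to dominate.

If both repeat, compare your plots with spatial simulations of one and two expansions before ranking any dates, and don't average them. Treat two events as unconfirmed pending nuclear data. With one consistent, adequately fitted peak, use τ and its bootstrap interval.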